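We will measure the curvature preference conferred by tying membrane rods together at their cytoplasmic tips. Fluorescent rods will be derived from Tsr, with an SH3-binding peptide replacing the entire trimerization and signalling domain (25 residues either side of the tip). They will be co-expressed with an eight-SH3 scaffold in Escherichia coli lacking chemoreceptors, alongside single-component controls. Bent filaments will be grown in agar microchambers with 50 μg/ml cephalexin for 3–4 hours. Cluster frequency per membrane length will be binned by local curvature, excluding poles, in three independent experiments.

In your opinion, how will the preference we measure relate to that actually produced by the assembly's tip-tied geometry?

The bent-filament method suits membrane proteins and complexes that can redistribute while the cell grows into a curved shape. It relies on their sampling the membrane within the growth period and having no separate anchor that follows curvature. These assemblies plausibly meet both conditions. At a rough diffusion coefficient of 0.01 µm²/s, a cluster crosses between the inner and outer faces in minutes, compared with 3–4 hours of growth. Mobility would have to be tens of times lower for position mainly to record where a cluster formed.

The main concern is that Tsr might bring its own targeting. However, native clustering and its associated curvature preference depend on trimers of dimers and on CheA and CheW binding at the tip. That region has been removed, and there are no endogenous receptors to recruit the rods. What remains is an approximately straight dimer with a small membrane footprint. A residual bias could add up across a cluster, but it would have to rival the wedge shape made by gathering the tips of rods roughly 20 nm long beneath their bulkier membrane and periplasmic ends. That is unlikely. The rod-only control checks for strong independent targeting, and excluding poles removes most interference from polar capture or aggregates.

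The curvature range is also limited. For a cell radius of about 0.5 µm and a bend radius of a few micrometres, the two faces differ in total curvature by much less than a pole differs from the sidewall. This limits the size of the enrichment without changing its direction.

The measured preference should therefore be a fair reflection of the tip-tied geometry over the curvatures sampled. Clusters should be enriched on the outer face of bends, where the membrane is more concave as seen from the cytoplasm, and depleted on the inner face, with little comparable bias for either component alone.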